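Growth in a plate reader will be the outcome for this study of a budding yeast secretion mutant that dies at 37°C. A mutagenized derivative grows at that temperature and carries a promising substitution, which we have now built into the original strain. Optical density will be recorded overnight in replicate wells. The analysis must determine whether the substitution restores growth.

The natural first test is to compare curves at 37°C. A flat curve there is inconclusive, because the derivative may have needed other mutations as well to survive. We will therefore lower the original strain's temperature in 0.5°C decrements, measured in the wells, until growth just appears. Original, rebuilt and derivative strains will then run together at every setting from there to 37°C. If the rebuilt strain outgrows the original only at cooler settings, we will call it partially suppressed. Dismissal will require failure there too, plus unchanged growth after reverting the derivative.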